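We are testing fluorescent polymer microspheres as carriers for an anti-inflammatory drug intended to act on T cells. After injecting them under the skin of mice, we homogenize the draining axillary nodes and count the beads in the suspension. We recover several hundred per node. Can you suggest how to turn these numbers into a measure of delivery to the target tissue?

Your totals include beads trapped at the capsule and in attached lymph vessels, so they could be this high with almost none near T cells. Keep them as a measure of arrival, and section matched, untrimmed nodes at several depths. Stain with CD3, B220 and DAPI, then image each section completely, including its borders. Count beads separately in surrounding tissue, capsule or subcapsular sinus, B-cell zones and T-cell zones. For each mouse, report all four counts and divide the T-zone count by their sum. That fraction estimates how much of the arriving material reached your target.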